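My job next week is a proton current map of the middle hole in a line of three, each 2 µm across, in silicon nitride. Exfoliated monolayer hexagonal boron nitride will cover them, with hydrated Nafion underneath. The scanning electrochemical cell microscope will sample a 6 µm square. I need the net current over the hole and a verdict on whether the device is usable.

I can't treat the whole border as background. Some wrinkles carry proton current over the nitride, and those from the two outer holes can reach my square. They would inflate the blank and look like damage.

I'll image all three holes by atomic force microscopy after Nafion coating, overlay the currents, and trace the wrinkles first. Only flat supported crystal clear of wrinkles and rims goes into my blank. Border hotspots on a wrinkle reaching any hole get reported separately, and the device stays. Any without that link send me looking for leakage or damage.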